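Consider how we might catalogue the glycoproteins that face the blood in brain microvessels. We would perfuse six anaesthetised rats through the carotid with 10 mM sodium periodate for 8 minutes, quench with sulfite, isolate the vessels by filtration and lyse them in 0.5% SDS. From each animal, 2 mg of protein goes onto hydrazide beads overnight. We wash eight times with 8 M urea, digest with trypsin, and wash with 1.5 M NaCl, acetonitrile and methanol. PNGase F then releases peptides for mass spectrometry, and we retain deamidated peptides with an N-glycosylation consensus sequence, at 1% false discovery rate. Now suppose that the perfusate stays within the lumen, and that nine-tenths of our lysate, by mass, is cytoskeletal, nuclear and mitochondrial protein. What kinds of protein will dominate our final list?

I first ask what periodate does besides oxidising luminal sugars. It attacks methionine and cysteine, and the aldehydes it creates can link glycoproteins to neighbouring amines. Sulfite can also mask those aldehydes as adducts. Either could lower recovery, but these additions are largely reversible, and vessel isolation, dilution and overnight coupling favour hydrazide capture. I would expect some lost peptides, with little change in the classes of protein recovered.

Could the intracellular nine-tenths overwhelm that capture? Some will stick to the beads, and urea and long incubations encourage carbamylation and spontaneous deamidation. To dominate, though, these peptides would have to survive the urea, salt and solvent washes, emerge during PNGase F treatment, and carry a deamidated asparagine within N-X-S/T. Even covalently attached bystanders lose most of their peptides to trypsin. A few will pass, and the false discovery rate will not exclude them, since their sequences are correctly identified, but they should be a small minority.

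I also consider plasma glycoproteins, which periodate can reach and perhaps attach to the vessel wall. Eight minutes of perfusion followed by vessel isolation should remove most, leaving some adsorbed immunoglobulins and other abundant species.

So I expect the list to be dominated by N-glycosylated endothelial membrane and glycocalyx proteins: adhesion molecules such as PECAM-1, receptors such as the transferrin receptor, transporters and their partners such as CD98 and basigin, and ectoenzymes such as alkaline phosphatase. Some secreted and plasma glycoproteins will accompany them, while cytoskeletal, nuclear and mitochondrial proteins will be scarce.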